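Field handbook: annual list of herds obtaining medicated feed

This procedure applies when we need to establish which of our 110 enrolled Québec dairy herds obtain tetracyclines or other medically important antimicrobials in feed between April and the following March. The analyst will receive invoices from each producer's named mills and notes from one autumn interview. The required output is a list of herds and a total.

1. **Get prescriptions and premix sales from every veterinary practice serving each herd.** These reveal buyers that invoices and interviews both miss, even when those two agree perfectly. A premix sold at the clinic leaves no mill invoice. Why interviews also miss these herds is unknown. Our two starting sources aren't independent either, since producers name the mills.

2. **Include handwritten prescriptions and earlier ones that remain valid.** An electronic search limited to this year would omit them.

3. **Assign each prescription to a mill delivery, a veterinary sale or no purchase.** Some go unfilled, but you can't conclude that until you have searched the clinic's sales.

4. **Work back from each delivery to its prescription.** A few medicated feeds arrive without a valid one for that herd, so the invoices remain necessary.

5. **Compare sources herd by herd, keeping medically important drugs apart from ionophores.** Pooling hides the gap. Where these drugs are rarely used and veterinarians occasionally sell premixes, roughly half the herds obtaining them can be missed. That figure rests on very few herds, so never use it to scale up a count.

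6. **Count any herd with a purchase or reported use in any source.** List unfilled prescriptions separately. Describe buyers as having obtained the drug, because buying doesn't prove feeding.

7. **Inspect prescriptions before calculating any amounts.** Fields may be blank, concentrations may differ from those delivered, and the stated duration may really be the validity period.

8. **Have interviewers try asking about outbreak treatments and veterinarian-supplied products added to feed or milk.** This may help, but it isn't known to recover the missing herds and cannot replace step 1.

9. **Report according to what the records show.** If extra herds bought products, add them and keep collecting veterinary records. If complete records show none, this route hasn't biased the year's total. If you cannot get the records, label the total a minimum.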